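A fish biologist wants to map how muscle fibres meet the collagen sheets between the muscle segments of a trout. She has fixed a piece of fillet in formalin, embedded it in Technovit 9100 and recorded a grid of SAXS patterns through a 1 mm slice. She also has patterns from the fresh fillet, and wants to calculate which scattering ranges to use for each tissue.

A hexagonal filament lattice gives q₁₀ = 2π/d₁₀ and q₁₁ = √3q₁₀. Shrinking its spacing by a factor s gives q′ = q/s. With s near 0.7 in this resin, both peaks leave their native windows, so search summed equatorial profiles at 1.4 times the fresh positions.

Collagen's orders, q = 2πn/D, require periodic electron density contrast, which mechanical strength does not guarantee. They can vanish after embedding although collagen remains. Map them only if summed meridional profiles show them, with D near 64–67 nm.

These expectations come from sparse bovine evidence, so verify both against the fresh trout.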